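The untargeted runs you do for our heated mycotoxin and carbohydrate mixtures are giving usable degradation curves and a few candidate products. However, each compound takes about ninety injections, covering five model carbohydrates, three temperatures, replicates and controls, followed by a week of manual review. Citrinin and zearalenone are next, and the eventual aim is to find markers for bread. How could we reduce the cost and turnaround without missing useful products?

I'd run untargeted discovery on a few pooled samples, then get the curves from a short targeted method.

For each toxin, heat the five carbohydrates separately, but pool the extracts by temperature. For citrinin, make one of them real starch, digested with α-amylase after heating, since the usual stand-in, methyl glucoside, can consume it without giving detectable conjugates. Three pools in triplicate, plus toxin-only, carbohydrate-only and unheated controls, come to about twenty injections. Pooling can dilute a product unique to one carbohydrate fivefold, so also inject the hottest starch digest alone and freeze the individual extracts.

To shorten review, keep only features present in every replicate and at least fivefold above the carbohydrate-only and unheated controls, then rank them by fragments shared with the parent. Citrinin's intact sugar esters are barely detectable, so search for their decarboxylated forms, with [M+H]⁺ at m/z 369.154, 351.144 (further dehydrated) and 531.207 (disaccharide). If that still leaves too many, heat a small 1:1 mixture of unlabelled and carbon-13 labelled toxin. The label is expensive, but software can then pick out products as paired peaks.

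Bring in bread at this stage, analysing crust and crumb separately, with an amylase and amyloglucosidase digest to catch starch-bound products. Use the targeted method, as signals may be weak. Only candidates found there need full curves, probably on just starch and glucose. Include fermented dough, since yeast can convert zearalenone to zearalenols.

Start with citrinin, which degrades readily. Zearalenone is fairly heat stable, so try your harshest condition first and skip its grid if nothing changes. Before switching, pool retained extracts from a finished compound and check that the shorter workflow finds your existing candidates.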